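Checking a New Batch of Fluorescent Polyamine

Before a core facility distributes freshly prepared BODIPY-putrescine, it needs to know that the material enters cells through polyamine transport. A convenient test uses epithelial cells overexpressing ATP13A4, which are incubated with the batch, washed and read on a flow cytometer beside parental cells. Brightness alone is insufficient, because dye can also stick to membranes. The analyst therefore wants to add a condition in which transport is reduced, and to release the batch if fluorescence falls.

Sensitivity to an uptake blocker depends on the cells as well as the probe. The customary inhibitor, benzyl viologen, suppresses native transport in some cells but can spare uptake driven by overexpressed ATP13A4, so a sound batch could be rejected.

Use the competing substrate methylglyoxal bis(guanylhydrazone) (MGBG). Apply it at 10 µM for 30 minutes, then give 1 µM probe for two hours. Relative to vehicle, overexpressers should lose signal while parental cells barely change. Because support comes from a single overexpression background, first try both compounds with a trusted batch.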